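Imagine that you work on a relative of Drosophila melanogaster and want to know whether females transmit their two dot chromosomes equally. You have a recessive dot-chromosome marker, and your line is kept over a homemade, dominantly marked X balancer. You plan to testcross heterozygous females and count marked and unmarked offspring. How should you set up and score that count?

A pooled count could make you report biased transmission when some of the sons have simply died. In melanogaster, the X balancer FM7-A, Tb¹ can come in two pieces, with its essential X tip and rDNA on an unmarked fourth, the dot chromosome. Balancer males homozygous for a marked fourth lack that tip and die. For your species and balancer this is only a risk, but your conclusion rests on exact segregation, so check it.

Cross balancer females to males homozygous for the marker, and backcross several balancer daughters to such males. Keep separate tallies by sex and by balancer, and score about 50 balancer sons. Run another balancer alongside if you have one.

Now look at who shows the marker. If roughly half those sons do, go ahead with your stock. If none do, while some balancer sisters do, work on the assumption of a translocation. In that case, change the balancer before measuring transmission, and replace the dot chromosomes too, because an unmarked piece could survive the outcross.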